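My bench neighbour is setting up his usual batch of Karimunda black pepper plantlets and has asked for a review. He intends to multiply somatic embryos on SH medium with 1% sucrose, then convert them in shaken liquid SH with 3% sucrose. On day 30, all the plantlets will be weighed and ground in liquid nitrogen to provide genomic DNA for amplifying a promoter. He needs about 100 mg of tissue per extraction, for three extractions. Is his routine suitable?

Yes, it is. The sugar in this recipe becomes a problem when black pepper plantlets have to establish in pots. After conversion in 3% sucrose their taproots are weak, and about half die during hardening even when given a rooting passage. Conversion in 3% glucose gives thick, branching taproots, and nearly all those plantlets survive direct potting.

His plantlets, however, go into the mortar on day 30. None will face hardening, and the promoter has the same sequence whether a plantlet is well rooted, poorly rooted or glassy. Sucrose conversion supplies the small amount of tissue he needs, so the work can proceed as follows.

1. Multiply the embryos on hormone-free SH with 1% sucrose, in darkness at 25°C.

2. Make up hormone-free liquid SH with 3% sucrose and adjust it to pH 5.8. Dispense 50 mL into each 250 mL flask, and autoclave at 121°C for 15 minutes.

3. Once the medium is cool, add about 50 mg of embryogenic mass to each flask, choosing material at the torpedo stage or later.

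4. Shake the flasks under 16-hour days, and replace the liquid with the same medium after 15 days.

5. Collect the plantlets on day 30. Rinse off the medium, blot them dry and weigh out three portions of about 100 mg.

6. Grind each portion in liquid nitrogen, and extract the DNA by the laboratory's normal plant procedure.

7. Measure the DNA concentration as usual, dilute it to working strength and set up the promoter PCR.

The plan is approved as written, and he should start the flasks with his regular 3% sucrose medium.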